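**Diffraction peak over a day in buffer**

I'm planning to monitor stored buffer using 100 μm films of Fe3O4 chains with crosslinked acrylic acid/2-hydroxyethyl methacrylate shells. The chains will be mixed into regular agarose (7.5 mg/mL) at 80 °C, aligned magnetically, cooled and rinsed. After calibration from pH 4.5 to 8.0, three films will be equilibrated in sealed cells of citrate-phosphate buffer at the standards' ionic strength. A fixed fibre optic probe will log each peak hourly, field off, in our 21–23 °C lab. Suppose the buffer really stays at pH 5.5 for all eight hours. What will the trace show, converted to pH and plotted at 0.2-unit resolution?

Your reading starts with the buffer setting the shells' ionisation, which sets their swelling, the particle spacing and finally the peak wavelength. Drift needs something along that route to keep changing. Protons and buffer ions cross a 100 μm, mostly aqueous film in roughly seconds to minutes, so equilibration should be finished before logging begins. The sealed cells retain water, keeping ionic strength matched to your standards.

With the field off, could the chains lose alignment? The crosslinked shells hold the particles together, and the set agarose traps chains that are much longer than its pores. Regular agarose stays gelled far above 23 °C, so appreciable rotation or escape is unlikely. Slight disorder would mainly weaken the peak, and a two-degree temperature swing should amount to only hundredths of a pH unit.

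The other possible loss is iron, since citrate can slowly dissolve magnetite. To matter, it would have to erode the cores substantially or release enough iron to alter shell swelling. That deserves attention over weeks, but is unlikely for coated particles over eight hours at pH 5.5 and room temperature. Citrate would also keep most released iron complexed and away from the shell's carboxylates.

You should see a flat trace at about pH 5.5 for all three films. The shells respond steeply in this region, so small wavelength fluctuations should convert to well under 0.2 unit. If you round to bins at 5.4 and 5.6, points may alternate between them, but that is only rounding.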